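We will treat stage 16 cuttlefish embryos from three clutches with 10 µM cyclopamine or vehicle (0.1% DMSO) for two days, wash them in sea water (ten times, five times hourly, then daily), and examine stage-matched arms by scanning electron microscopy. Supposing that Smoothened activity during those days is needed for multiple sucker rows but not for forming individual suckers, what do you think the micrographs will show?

The cyclopamine-treated arms should carry recognisable, individually well-formed suckers arranged in fewer rows, most likely a single file along the oral surface. Vehicle-treated arms at the same stage should show the normal arrangement of several rows, developing towards the four typical of cuttlefish arms.

This follows because cyclopamine inhibits Smoothened, and your supposition separates two processes. Patterning across the width of the sucker field needs that activity during the treatment window, whereas building each sucker does not. Buds should therefore still appear along the arm and go on to develop, but they should fail to be laid out side by side. If inhibition is incomplete, or some patterning occurs outside those two days, short stretches could retain an extra row.

Could the solvent or the many washes disturb the suckers instead? DMSO at 0.1% is a low, generally well-tolerated concentration, and both groups receive the same solvent and washing. Any resulting damage would also appear in the controls, so it would not explain a loss of rows confined to the cyclopamine group. Stage matching also guards against mistaking a merely younger arm for a mispatterned one, and three clutches will show whether the effect holds across batches of eggs.

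The design suits the question. Score row number and sucker shape separately, comparing equivalent positions on the same arm pair, since the prediction is a change in arrangement with the individual suckers preserved.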